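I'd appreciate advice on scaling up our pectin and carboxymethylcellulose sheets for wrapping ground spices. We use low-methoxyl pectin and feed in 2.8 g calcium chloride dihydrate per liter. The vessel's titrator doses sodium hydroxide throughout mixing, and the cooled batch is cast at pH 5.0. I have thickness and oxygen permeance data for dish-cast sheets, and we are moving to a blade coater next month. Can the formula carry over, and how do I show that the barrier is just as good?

The routine course is to carry the chloride formula over, which can be a poor choice when the salt is free to push the casting pH down to pectin's pKa of about 3.5. With fewer charged groups for calcium to join, the oxygen barrier may suffer. That is why people substitute propionate or acetate mole for mole. Reports on that swap vary, so anyone adopting it should verify it side by side.

Here the titrator already neutralizes the acid. At pH 5.0, about 97% of your pectin's carboxyl groups are ionized, as many as either salt would give you. Carry the formula over unchanged.

1. Decide beforehand how large a loss of barrier you could accept.
2. Split each of several batches between dishes and the coater, filing the pH log as usual.
3. Dry both sets alike and test them at the humidity the spices will encounter.
4. Compare permeance times thickness, because the coater may lay down a different gauge.
5. Accept the process if the confidence interval for the difference lies within your margin.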